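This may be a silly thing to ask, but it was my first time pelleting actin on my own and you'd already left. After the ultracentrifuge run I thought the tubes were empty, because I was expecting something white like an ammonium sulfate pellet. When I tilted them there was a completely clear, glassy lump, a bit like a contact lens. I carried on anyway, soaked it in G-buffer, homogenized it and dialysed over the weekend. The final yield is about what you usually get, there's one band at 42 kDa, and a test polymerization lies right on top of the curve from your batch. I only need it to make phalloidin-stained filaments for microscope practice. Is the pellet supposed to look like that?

Yes, that's exactly how an F-actin pellet should look, and it's easy to miss the first time. The filaments pack into a watery gel that scatters very little light, whereas an ammonium sulfate pellet is white because it's full of precipitated clumps. Your yield, gel and polymerization curve all say the prep is good, so go ahead.

- Keep the G-actin on ice and use it within a week or two.
- For practice filaments, polymerize about 4 µM for an hour with equimolar fluorescent phalloidin. They keep for weeks in the dark at 4 °C.
- Dilute to about 10 to 20 nM just before imaging, using a cut tip to limit shearing.

Next time, mark the outward side of each tube before spinning so you know where to look.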